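Cells with ample fuel may still lack an ingredient needed for a particular task, and their failure is easily read as inability.

Fruit fly larvae abandon yeast paste containing the bacterium *Erwinia carotovora* when it rests on nutrient agar, but stay when it rests on plain agar. The bacteria probably need fresh nutrients to make their repellent, so a bare arena makes the larvae look indifferent.

Cultured fly cells need cholesterol to process the signalling protein Hedgehog, and cannot make their own. When they overproduce the protein, even complete medium can fall short, and it seems inherently hard to secrete. In both cases, living cells give false reassurance that the medium is adequate.

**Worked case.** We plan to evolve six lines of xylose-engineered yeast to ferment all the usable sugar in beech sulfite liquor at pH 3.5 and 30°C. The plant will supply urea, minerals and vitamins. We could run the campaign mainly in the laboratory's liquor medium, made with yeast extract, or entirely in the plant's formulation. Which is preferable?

The second route asks for demanding work on minimal provisions, where survival may continue after the desired activity has stopped. The plant's formulation corresponds to the plain agar or unsupplemented fly medium, and xylose consumption to the missing repellent or mature protein. Because xylose comes after hexoses and acetate, cultures that stall early are probably selected only for survival and short lag. The parent may then be discarded as unpromising.

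The match has two limits. No single missing nutrient is known here, and enrichment must come during evolution, since mineral-evolved isolates can leave carbon unused even when later given extract.

Prefer the first route. Some yeast evolved to high density with extract go on to consume xylose on minerals, although the evidence is narrow. Give about four lines 10 g/L yeast extract, and keep two on the plant's formulation. Restart at OD600 0.1 or less, because dense inocula withstand inhibitors without adapting. Transfer at the plateau, confirming that xylose has gone. Finally, screen every line in concentrated plant medium, ranking isolates by residual xylose and biomass before lag.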